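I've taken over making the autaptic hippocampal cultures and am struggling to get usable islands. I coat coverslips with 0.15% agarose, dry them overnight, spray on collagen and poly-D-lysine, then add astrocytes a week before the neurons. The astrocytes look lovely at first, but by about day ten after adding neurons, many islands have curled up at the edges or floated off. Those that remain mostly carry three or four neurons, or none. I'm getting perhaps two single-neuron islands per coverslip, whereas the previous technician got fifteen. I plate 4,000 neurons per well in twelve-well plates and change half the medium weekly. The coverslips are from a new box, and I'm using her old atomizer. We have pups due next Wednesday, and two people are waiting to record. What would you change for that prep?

I'd change the coverslip cleaning first. Islands that grow well and then peel suggest poor adhesion, and the new glass is the obvious suspect. Use any of the old box you can find. Otherwise, soak the new ones in 1 M HCl for several hours or overnight, rinse thoroughly in water, then ethanol, and dry. Freshly dissolved agarose should spread as a thin film without beading. Let it dry completely before spraying with fresh collagen and poly-D-lysine.

Next is the spray. Large droplets make big islands that catch several neurons and peel more readily, and technique matters even with the same atomizer. Clean the nozzle, practice with dye on spare coverslips, and aim for separate spots around 200 to 400 µm across. Send the first puff to waste and use light passes from a fixed distance.

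Overgrown astrocytes also contract and pull islands off. Check whether your predecessor used an antimitotic, and add about 10 µM FUdR with uridine once the islands are covered. Make medium changes gently down the wall, without exposing the glass.

Your 4,000 neurons per well is reasonable, but I'd try 2,000 alongside it and triturate to single cells, since crowded islands beside empty ones can mean clumping. Look the morning after plating. Clusters implicate dissociation, several separate neurons on big islands implicate the spray, and singles that later disappear point to survival.

The astrocytes are your deadline, so start the glass today. Four or five days of growth will do if the islands are covered. Split the prep between light and usual spraying at both densities, and keep some coverslips made your current way for comparison. Ask the previous technician to watch you spray if she's reachable.

As insurance, plate extra wells and have your colleagues check them from about day eight, before the peeling, accepting smaller currents. If island size stays erratic, a PDMS stamp is the lasting fix.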